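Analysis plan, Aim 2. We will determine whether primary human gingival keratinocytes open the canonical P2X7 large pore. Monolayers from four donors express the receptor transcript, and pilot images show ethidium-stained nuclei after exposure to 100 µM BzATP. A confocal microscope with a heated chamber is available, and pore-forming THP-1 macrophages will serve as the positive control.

The primary outcome will be antagonist-sensitive uptake of both ethidium and TO-PRO-3. Ethidium is small enough to enter cells with restricted permeability, so even a positive fraction equal to that of the macrophages would leave the question open.

Each cell type will receive each dye in parallel wells with vehicle, BzATP, or BzATP plus a selective antagonist. Receptor activation will be verified by a calcium response that needs extracellular calcium and falls with antagonist. Images will be collected every five seconds for 25 minutes at 37°C and controlled pH.

A cell will count as positive above that dye's vehicle mean plus three standard deviations. Shedding cells will be omitted because they can stain without a pore. For each donor, we will compare percentage positive and time to first uptake with the control.

If keratinocytes admit only ethidium while macrophages admit both dyes, we will report ethidium permeability without detectable large-pore formation under these conditions, then extend stimulation to check for slow entry. Runs in which macrophages exclude TO-PRO-3 will be repeated after troubleshooting.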